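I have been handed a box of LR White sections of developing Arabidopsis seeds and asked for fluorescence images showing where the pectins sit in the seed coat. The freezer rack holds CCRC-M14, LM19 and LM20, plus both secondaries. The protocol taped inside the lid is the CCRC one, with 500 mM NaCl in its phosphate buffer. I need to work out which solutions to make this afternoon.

That much salt can make LM binding unreliable, and I could mistake dim walls for scarce pectin. I will keep it for CCRC-M14 only. LM19 and LM20 get their own slides, with every wash and the secondary dilution in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl (5.84 g/L). The evidence is only practical experience, so I will compare adjacent sections at both concentrations, at equal exposure, with positive and no-primary controls. If the mouse antibody shines while the rat ones are faint, I will look at that comparison before doubting the secondary or the seeds.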